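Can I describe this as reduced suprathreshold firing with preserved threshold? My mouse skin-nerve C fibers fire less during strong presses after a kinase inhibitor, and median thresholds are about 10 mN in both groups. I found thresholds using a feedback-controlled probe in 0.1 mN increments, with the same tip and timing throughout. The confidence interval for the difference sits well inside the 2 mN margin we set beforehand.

Rejecting your matching thresholds as a rounding artifact would discard a sound result. That worry applies to von Frey filaments, whose roughly twofold spacing can hide a substantial increase. With those data, you would need the force at the first spike on a continuous, feedback-controlled ramp before claiming selectivity.

Your controlled increments, however, are about 1% of threshold, far finer than the change you care about, and your interval excludes that change. Go ahead with your description, and report the increment, interval and margin alongside the firing data.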